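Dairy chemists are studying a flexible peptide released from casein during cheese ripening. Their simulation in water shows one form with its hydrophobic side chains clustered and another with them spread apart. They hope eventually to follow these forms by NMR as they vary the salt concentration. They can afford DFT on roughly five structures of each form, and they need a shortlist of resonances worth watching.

Begin with what makes a resonance useful: the gap between the forms must be large relative to the variation within each. With within-form standard deviations s, that ratio is

S = |mean_A − mean_B| / √[(s_A² + s_B²)/2].

Two Gaussians of equal width cross S/2 standard deviations from either mean. For less than 10% overlap, each tail must hold under 5%, so S/2 must exceed 1.645 and S must exceed 3.29.

Now consider where the numbers come from. Shielding responds both to the peptide's geometry and to nearby molecules. A simulation frame catches each water in an accidental position that lasts only picoseconds. Carrying those waters into DFT gives every structure its own random perturbation, which swells the denominator and can wipe out most of the shortlist. A continuum treats all structures alike. It places amide protons too far upfield, but adding a constant to all ten values changes neither part of S. Therefore, use continuum solvent with no explicit waters.

To do so, select a central structure of each form plus its four closest neighbors within roughly 2 Å RMSD. Optimize the peptide with PM7 while its first hydration shell stays fixed, then strip that shell. Run SPARTA+, PPM or UCBShift-X first, since these quick predictors generally match or beat DFT at separation, though for fewer nuclei. Next calculate GIAO shieldings with ωB97X-D3/cc-pVDZ and COSMO at ε = 78.4. Apply δ = σ(reference) − σ + δ(reference) and evaluate S everywhere, as no element or atom type is reliably best.

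Expect only a minority to pass, and shortlist those on which methods agree. Be wary of amides that bond to water in one form and to the peptide in the other, since their error need not be constant.

A higher S does not establish greater accuracy, and experience across laboratories is mixed. Check the argument on this peptide by calculating one segment with and without waters and inspecting gap and spread separately.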